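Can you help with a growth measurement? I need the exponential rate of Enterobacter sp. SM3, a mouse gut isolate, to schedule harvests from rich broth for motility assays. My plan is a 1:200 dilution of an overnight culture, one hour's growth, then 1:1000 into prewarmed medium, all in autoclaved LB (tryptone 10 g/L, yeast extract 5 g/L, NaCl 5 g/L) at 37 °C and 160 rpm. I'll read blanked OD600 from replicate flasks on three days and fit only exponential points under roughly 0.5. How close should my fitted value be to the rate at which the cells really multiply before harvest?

Your OD600 reading responds to scattered light, which here comes almost entirely from bacterial mass. The blank removes the broth's colour, and your 200,000-fold total dilution makes dead cells and debris from the overnight culture negligible. If the cells were not growing, the reading would stay at the blank, since nothing else in this broth should produce an exponential rise.

Mass can rise at a different rate from cell number if the cells change size. That happens mostly on leaving stationary phase and as growth slows. Your cells will have doubled roughly seven or more times before they are readily measurable, so the first adjustment will be over. They may begin shrinking above an OD of about 0.3, but a 10% rate error across four doublings would need roughly a 30% change in signal per cell, which is unlikely within the straight part of the log plot.

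Broth strength could matter if nutrients ran short during the fit. However, full-strength LB supports enteric bacteria to an OD of several units, well above your cutoff, and any early slowing falls outside your exponential points. You are also measuring in the same broth you will harvest from, so its influence is part of the rate you want.

Your fitted value should be close to the real multiplication rate, roughly within 5 to 10%. Use it to schedule harvests within the fitted range, keeping the flask size, fill volume and shaking the same.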